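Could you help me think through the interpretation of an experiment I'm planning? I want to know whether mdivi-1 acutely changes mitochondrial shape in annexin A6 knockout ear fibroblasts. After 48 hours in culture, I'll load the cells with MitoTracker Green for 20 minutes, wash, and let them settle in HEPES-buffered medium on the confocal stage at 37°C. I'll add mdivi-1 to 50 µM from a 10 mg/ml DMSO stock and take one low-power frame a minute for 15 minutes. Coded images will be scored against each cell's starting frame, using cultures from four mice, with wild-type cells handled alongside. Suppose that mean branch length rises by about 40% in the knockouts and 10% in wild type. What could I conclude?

If this experiment misled you, the likeliest place would be something that happens alongside drug addition, because comparing each cell with its starting frame credits every subsequent change to mdivi-1. The wild-type cells help, but they cannot exclude a knockout-specific response to solvent or imaging.

Your stock is about 28 mM, so the final DMSO concentration is roughly 0.18%. That is ordinarily well tolerated and is very unlikely to lengthen branches by 40% in 15 minutes. About fifteen low-power frames is also a small light dose, and light damage or cooling would more likely fragment mitochondria than extend them. Continued recovery from washing could lengthen them, but you allow settling at 37°C in buffered medium, so little of that should remain. A matched DMSO run is a cheap confirmation, and I would expect it to be nearly flat.

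A second concern is the starting point. If knockout mitochondria begin shorter, the same absolute gain gives a larger percentage, although they would have to start at a quarter of the wild-type length for that alone to explain 40% against 10%. More plausibly, an already connected wild-type network has less room to elongate. That affects the explanation for the genotype difference, so report absolute starting and final lengths too.

The third concern is mechanism. At 50 µM, mdivi-1 can inhibit respiratory complex I, and its selectivity for Drp1 is doubtful. This leaves your question about shape intact, but limits what you can say about the target.

Provided the effect holds across the mice, you could reasonably conclude that mdivi-1 acutely elongates mitochondria in the knockout fibroblasts, with a larger proportional response than in wild type. Solvent and imaging are unlikely to account for it. The result is consistent with excess fission in the knockouts, but attributing it to Drp1 would need independent evidence, such as knockdown or dominant-negative Drp1.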